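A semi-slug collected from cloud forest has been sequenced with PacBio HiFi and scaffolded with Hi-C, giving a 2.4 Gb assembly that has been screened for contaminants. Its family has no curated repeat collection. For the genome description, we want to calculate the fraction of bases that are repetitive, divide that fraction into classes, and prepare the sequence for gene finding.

The usual estimate is RepeatMasker coverage with a RepeatModeler library, but this can omit most of one kind of repeat.

Repeats arise in two main ways. Transposition scatters copies, which library discovery is designed to recognize. Slippage and unequal crossing over build adjacent copies, and long reads carry these arrays into the assembly. An array whose unit is absent from the library and too long for RepeatMasker's simple-repeat search escapes detection.

Such an array is still periodic, so standalone Tandem Repeats Finder can detect it. Hardmask interspersed repeats in a copy to avoid recounting them, then search with `2 7 7 80 10 50 500 -d -h -l 10`. An array with period p also repeats at 2p, so merge overlapping hits as zero-based intervals.

For tandem positions T, RepeatMasker positions R and assembly length G, it follows that:

Repeat fraction = |R ∪ T| / G.

Softmask that same union in the original. Finally, relabeling an element changes class shares without changing coverage, so agreeing totals cannot validate classes. Report ranges from independent pipelines.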